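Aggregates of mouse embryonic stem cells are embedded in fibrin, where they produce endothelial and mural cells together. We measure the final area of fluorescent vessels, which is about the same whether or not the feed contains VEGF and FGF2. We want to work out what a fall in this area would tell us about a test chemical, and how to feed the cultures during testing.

Write treated area as T(m) = C(m) × R(m), where C is vehicle area and R is the fraction remaining in medium m. Added VEGF and FGF2 favor outward sprouting, while unsupplemented networks can assemble inside aggregates. Both routes can yield similar C, but R depends on whether the chemical blocks something that route needs. Equal controls therefore cannot establish equal drug responses, and titrating C reveals nothing about R. Measure R = T/C both with and without the factors, and accept hits from either. Pilot this first, since transfer to mouse cells is uncertain.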